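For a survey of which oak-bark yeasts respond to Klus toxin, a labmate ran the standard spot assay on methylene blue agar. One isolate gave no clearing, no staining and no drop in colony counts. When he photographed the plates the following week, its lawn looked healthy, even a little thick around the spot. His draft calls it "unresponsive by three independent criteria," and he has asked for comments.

The usual practice is to accept a negative when clearing, staining and counts agree, but these criteria share a blind spot. All report inhibition or death, and none registers a living cell changing shape. That thick growth could be a late, white, raised halo enriched in elongated cells.

I would ask him to suspend some in buffered saline today, along with a separate sample of distant lawn. Using a counting chamber and a fixed definition of elongation, he should calculate the ratio of elongated to normal cells in each.

He should then run about ten independent replicates with the producer beside its cured derivative, after confirming loss of satellite RNA and killing. The plates must stay at least as long as the thickening took to appear, with rings scored separately and lawn sampled beside both spots. Starvation can also elongate cells, so only a halo missing from the cured spot should be attributed to the toxin. Even that would not prove that purified toxin suffices.

Meanwhile, the draft should read "no killing detected; morphology not assessed."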